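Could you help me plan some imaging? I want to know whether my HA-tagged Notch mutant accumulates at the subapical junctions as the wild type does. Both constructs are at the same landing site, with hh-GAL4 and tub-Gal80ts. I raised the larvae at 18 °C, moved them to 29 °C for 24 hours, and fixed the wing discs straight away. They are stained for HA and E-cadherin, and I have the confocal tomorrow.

The usual approach is to compare junctional staining across the posterior compartment, and its weakness is that it assumes the protein has had time to accumulate. About two hours after release from Gal80ts, Notch can be confined to scattered cells, in perinuclear endoplasmic reticulum puncta. That is useful for following new protein, but an apical scan would misleadingly look empty.

Your larvae had 24 hours at 29 °C, comfortably beyond the roughly 14 hours that can produce the subapical honeycomb. Go ahead with the standard comparison.

1. Set the exposure on wild-type discs, avoiding saturation, and keep it for the mutant.
2. Use E-cadherin to locate the junctions, and take stacks spanning them and the region just above.
3. Measure HA along posterior cell outlines and subtract anterior background.
4. Compare several discs per genotype, checking deeper planes to distinguish low expression from mislocalisation.

A missing honeycomb in a well-expressed mutant would indicate altered accumulation. You need no extra time points for that question, although these images will not give a transport rate.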